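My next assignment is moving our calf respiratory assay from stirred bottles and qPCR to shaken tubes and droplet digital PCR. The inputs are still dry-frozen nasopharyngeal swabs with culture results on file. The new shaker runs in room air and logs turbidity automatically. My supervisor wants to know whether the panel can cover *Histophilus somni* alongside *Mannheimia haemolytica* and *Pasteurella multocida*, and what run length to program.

Each droplet count comes from one species' DNA after that species has grown at its own pace, whereas turbidity lumps all the bacteria together. A flat trace therefore can't tell me that my targets have finished. In stirred broth, *H. somni* and *P. multocida* may rise until roughly 14 hours, although *M. haemolytica* settles by 8 and total 16S by 10. I'll keep *H. somni* on the panel, since it can increase from swabs without the CO₂ and supplements prescribed for isolates.

Those hours are only loosely established, and shaking changes aeration. I'll set up individual known positives and negatives in vented tubes with 14 mL of brain heart infusion and 1% glucose at 35°C. Then I'll pellet 1 mL at baseline and at two-hour intervals from 8 to 18 hours, assay each species, and correct for dilution and extraction yield.

For each target I'll draw separate positive and negative curves, since a pooled median can fall while the positives rise. I'll program the time when all three are jointly highest in positives, provided they separate from negatives.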